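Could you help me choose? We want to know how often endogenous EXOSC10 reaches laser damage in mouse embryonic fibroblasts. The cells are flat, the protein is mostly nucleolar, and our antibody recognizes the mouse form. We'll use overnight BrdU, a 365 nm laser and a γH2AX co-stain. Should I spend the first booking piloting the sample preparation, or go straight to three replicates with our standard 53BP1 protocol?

What catches my eye is that most of your target sits in one compartment, while the signal you want will form elsewhere. In that arrangement, the crowded compartment dominates the picture, and probably holds back molecules that could otherwise travel. A real response can then be too faint to call.

Here the nucleoli could obscure the stripes, so three replicates might agree nicely on a frequency that is much too low. This happens with EXOSC10 in HeLa cells. In your fibroblasts it is only a suspicion, but enough to justify the pilot.

Use that booking to test releasing the protein into the nucleoplasm. The HeLa treatment is 40 nM actinomycin D for one hour before irradiation, which preferentially inhibits RNA polymerase I. Titrate around that in unirradiated fibroblasts, and take the lowest dose that dims the nucleoli and brightens the nucleoplasm. Resist going higher for a more complete release, because doses that also inhibit polymerase II impair EXOSC10 recruitment. Ethynyl uridine labelling should show nucleoplasmic transcription continuing at your chosen dose.

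The drug intercalates into DNA, so look at γH2AX with the drug alone too. Then irradiate treated and drug-free dishes, and fix both at 30 minutes. If the stripes are clearer and background damage is acceptable, use that pretreatment in all three replicates.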